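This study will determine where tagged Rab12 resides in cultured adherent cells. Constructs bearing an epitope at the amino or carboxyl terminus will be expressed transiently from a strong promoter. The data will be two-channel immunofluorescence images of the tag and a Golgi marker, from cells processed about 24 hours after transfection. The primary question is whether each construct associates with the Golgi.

**Primary samples.** Localization will be judged in cells whose cytosol has been released with digitonin before fixation. With either tag position, direct fixation retains excess soluble Rab12 that can obscure the Golgi, and subsequent detergent cannot free crosslinked protein. Diffuse staining in directly fixed cells will therefore be classed as uninformative.

**Preparation.** All solutions will be pipetted gently.

1. We will chill acetate buffer at 1× (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate) and at 5×.
2. Live cells will receive two 1× washes, followed by 5 minutes on ice in 1× buffer containing 40 µg/mL digitonin, which preferentially opens the plasma membrane.
3. Coverslips will pass through a 1× wash, 5 minutes in 5× buffer and a final 1× wash.
4. Cells will then be fixed for 15 minutes in 4% paraformaldehyde and rinsed in PBS.
5. Blocking will last 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine, after which the tag and TGN46 will be immunostained.

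**Acceptance criteria.** These conditions rest on qualitative HeLa images, and experience differs among laboratories, so each batch must be verified against unextracted coverslips. The analyst will confirm that the haze clears, soluble GFP leaves the cytoplasm, TGN46 morphology is preserved and untransfected cells lack tag signal.

**Permitted adjustments.** Digitonin dose or duration will rise if GFP persists and fall if cells lift or organelles deform. If Rab12 is lost, we will substitute 1× buffer for the high-salt incubation, which can strip weakly bound protein and has no separately established benefit.

**Reporting.** Signal that follows TGN46 will be described as extraction-resistant Golgi association. We will make no inference about the membrane-bound fraction in live cells, absence from other compartments or normal prenylation.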